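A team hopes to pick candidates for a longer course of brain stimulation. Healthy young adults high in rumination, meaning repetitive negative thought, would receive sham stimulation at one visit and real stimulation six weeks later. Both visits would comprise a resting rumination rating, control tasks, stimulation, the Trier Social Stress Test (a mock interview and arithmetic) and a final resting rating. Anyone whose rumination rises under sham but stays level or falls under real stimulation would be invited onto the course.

**1. Would this rule identify people who benefit?**

It cannot separate benefit from repetition. In healthy young high ruminators following this sequence, retesting cuts reliable increases over the opening rating from about 40% to nearly none.

**2. Would finishing below baseline be better evidence?**

No, because the decline might have come before the stressor. Add a rating just before stress, and compare final scores with both baselines at each visit.

**3. What should the team do?**

It should drop the selection rule and test for benefit in randomised real and sham groups, stressing everyone once.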